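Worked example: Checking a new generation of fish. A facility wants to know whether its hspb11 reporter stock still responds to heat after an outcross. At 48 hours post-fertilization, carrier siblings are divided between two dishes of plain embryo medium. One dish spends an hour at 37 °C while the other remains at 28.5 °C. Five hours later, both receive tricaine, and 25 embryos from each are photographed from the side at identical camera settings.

Most people would begin by dividing the average brightness of the heated trunks by that of the unheated trunks, and here that is correct.

The ratio becomes misleading when embryos are anesthetized while they are being warmed. Mild heat seems to act on this reporter by making muscle hyperactive, and an embryo stilled by tricaine during that hour stays at baseline even if its transgene is sound. In this example, however, heating took place in plain medium. The anesthetic arrived five hours afterward, when the muscles had done their work and fluorescent protein had built up.

The analysis therefore proceeds normally. Outline the same trunk region in every image, subtract the background and average the values for each dish. Then calculate fold induction as the heated mean divided by the unheated mean, and report the spread among embryos alongside it. A rise clearly beyond the variation among controls shows that the stock still responds. If there is no rise, check the temperature the dish actually reached and test another clutch.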